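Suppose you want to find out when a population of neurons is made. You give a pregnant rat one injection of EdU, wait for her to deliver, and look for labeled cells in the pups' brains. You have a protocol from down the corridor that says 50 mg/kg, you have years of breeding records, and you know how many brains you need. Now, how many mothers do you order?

Most of you would divide the brains by the average litter. But those records come from mothers who never received EdU. The label stays in the DNA and can injure cells as they keep dividing, so an amount that is fine for an afternoon can cost you pups by term. Once you pass about 25 mg/kg, one injection may be enough.

Your next instinct is to buy extra rats. Turn down the dose first. Start at 25, because from 10 to 25 mg/kg litters stay close to normal, and click chemistry is sensitive enough to show the neurons clearly.

Now you can do the arithmetic. Multiply the number of mothers by the expected litter size, then subtract 1.645 times the standard deviation of litter size times the square root of the number of mothers. When that reaches your target, you have roughly 95% assurance.

We don't know the boundary precisely, so count your first litters before ordering the rest. If they are small and brightly labeled, head toward 10. And remember that these numbers apply to rats injected once and examined at birth.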